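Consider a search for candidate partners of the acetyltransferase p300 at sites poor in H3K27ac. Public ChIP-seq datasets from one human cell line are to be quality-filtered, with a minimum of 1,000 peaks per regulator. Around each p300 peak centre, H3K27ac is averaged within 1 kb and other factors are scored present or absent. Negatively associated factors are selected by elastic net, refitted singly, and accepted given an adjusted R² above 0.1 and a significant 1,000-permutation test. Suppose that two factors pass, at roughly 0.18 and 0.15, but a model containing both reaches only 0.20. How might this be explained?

I would start with the arithmetic. Uncorrelated factors should together explain about 0.33 of the variance, yet these explain 0.20. Roughly 0.13 is therefore shared, leaving unique contributions of 0.05 and 0.02. That implies a correlation of roughly 0.65 between their presence calls, and elastic net readily retains correlated predictors together.

Could dataset noise produce this? Random missed peaks and noisy H3K27ac measurements mostly weaken associations, so I would not expect them to create two effects this large with so much overlap. They could hide other partners, or make two members of one complex look partly independent. A shared artefact would have to affect both datasets at many of the same sites and also track low acetylation. That is possible, but after quality filtering I find ordinary co-occupancy likelier.

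My reading is that the two factors largely mark the same subset of H3K27ac-poor p300 sites, either as members of one complex or through a shared preference for that class of element. I would cross-tabulate their peaks and compare H3K27ac at sites with both, either or neither. I would carry them forward as one candidate module, with co-immunoprecipitation and depletion needed to show contact with p300 or an effect on acetylation.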